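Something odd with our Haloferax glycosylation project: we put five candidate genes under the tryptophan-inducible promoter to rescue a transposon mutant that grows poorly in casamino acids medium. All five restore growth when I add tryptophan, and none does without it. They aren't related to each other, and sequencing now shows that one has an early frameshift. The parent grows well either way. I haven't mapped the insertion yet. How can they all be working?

Most likely the tryptophan itself is rescuing growth, and your mutant is a tryptophan auxotroph. Acid hydrolysis destroys tryptophan, so casamino acids contain essentially none. An insertion in a tryptophan biosynthesis gene would explain the poor growth, the healthy parent, and why five unrelated constructs, including a frameshifted one, all appear to work.

Test this by growing the mutant with empty vector, with and without your usual tryptophan dose, alongside the parent. Use washed cells to avoid carryover. If tryptophan restores growth without any candidate gene, the rescues are not evidence of complementation. About 50 µg/ml should satisfy an auxotroph. In the less likely event that only your five constructs rescue, sequence the whole plasmids and look for something they share that the empty vector lacks.

Map the insertion now, by inverse PCR or whole-genome sequencing, looking first at the trpCBA and trpDFEG clusters. Genome sequencing will also reveal additional insertions or mutations. If a trp gene is hit, confirm it by restoring that gene, plus any downstream genes affected, under a constitutive promoter such as Pfdx and testing without tryptophan.

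Before spending more on the candidates, check whether the mutant has a glycosylation defect when grown with tryptophan, for example by S-layer glycoprotein mobility and glycostaining. If it does, retest them under the constitutive promoter with tryptophan in every culture, scoring glycosylation directly.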